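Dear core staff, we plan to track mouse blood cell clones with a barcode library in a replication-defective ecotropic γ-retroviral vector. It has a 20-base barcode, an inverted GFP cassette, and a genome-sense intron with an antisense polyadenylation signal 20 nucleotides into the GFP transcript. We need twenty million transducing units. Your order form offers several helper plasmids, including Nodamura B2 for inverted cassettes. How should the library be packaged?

That option on our form addresses a difficulty your construct has already been built to avoid. A helper earns its place when the damage it relieves outweighs the damage it causes. Take away the first, and you may be left paying for the second.

Inverted cassettes ordinarily generate double-stranded RNA, and B2 recovers some of the titer lost to it. Your intron cuts the antisense transcript short, so the duplex has little chance to form. In this kind of vector B2 actually reduces yield. It may cling to structured parts of the genome and interfere with packaging, though that is unproven. For you, fewer transducing units would mean fewer marked clones and poorer sampling of rare ones.

Please order transfer, packaging and ecotropic envelope plasmids only, leaving the B2 box unticked. Expect roughly one to a few million units per mL, so 30 mL is a sensible starting volume. The producers should show almost no GFP, which is normal for this design. We will titer on mouse cells at under 20% positive before you commit your samples. Send the backbone map too, because if the yield falls short, splice sites flanking the packaging signal will be our first suspect.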